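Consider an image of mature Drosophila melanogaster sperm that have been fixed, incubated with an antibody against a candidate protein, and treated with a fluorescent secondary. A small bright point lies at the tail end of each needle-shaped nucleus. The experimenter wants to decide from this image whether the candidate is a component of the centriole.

The point's brightness is the sum of target recognition, stray primary binding and direct secondary binding. It demonstrates the target only when the other contributions are excluded.

For most goat and donkey IgGs, the last contribution alone produces a spot here. It follows that detection should use chicken IgY or alpaca VHH, which, on limited evidence, lack this binding.

That contribution also depends on stage, so clean spermatocytes prove nothing. Check it by omitting the primary on identically processed mature sperm. Finally, assess stray primary binding with matched nonimmune antibody.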